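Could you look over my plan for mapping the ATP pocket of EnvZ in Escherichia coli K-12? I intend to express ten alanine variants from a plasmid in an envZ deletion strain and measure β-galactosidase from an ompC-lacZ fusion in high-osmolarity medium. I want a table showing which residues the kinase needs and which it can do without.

Add a direct autophosphorylation assay before filling in the "can do without" column. In Vibrio harveyi, plasmid-expressed CqsS variants can give full reporter output while their purified proteins label far more faintly than wild type. That rests on repeatable gel bands, with no measured rates. The likely explanation is that a little kinase activity drives the whole response. Nobody can assume EnvZ behaves alike, so test your own system.

First, run wild type, an inactive mutant and a variant known to be biochemically weak through the lacZ assay. If the weak one matches wild type, compare all three at native and reduced expression. This is worth trying, though it may not separate them. Screen under a condition that does, if you find one.

Then purify the variants with normal output, incubate equal amounts with [γ-32P]ATP, and compare their gel bands with wild type. If the reporter never resolved your weak control, use both low and millimolar ATP. List variants with normal lacZ output and faint bands as impaired in vitro, and reserve "dispensable" for residues that pass both tests.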